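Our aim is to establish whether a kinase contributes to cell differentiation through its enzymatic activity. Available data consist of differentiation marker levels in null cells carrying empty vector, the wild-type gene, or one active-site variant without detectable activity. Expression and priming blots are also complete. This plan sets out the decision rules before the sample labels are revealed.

Marker levels in such experiments arise from both catalysis and conformation-dependent interactions, and one substitution can disturb both while sparing priming. PKCα illustrates this: D463N weakens ATP binding by over three orders of magnitude and alters regulation, while the similarly inactive D463H acts like wild type, sometimes more strongly.

We will therefore require two or more inactive variants before inferring a need for catalysis. Each will undergo ATP and ADP titration, with occupancy estimated as [ATP]/([ATP] + Kd), omitting ADP competition. Variants will be ranked by how closely their turnover and fractionation after activation follow wild type, then assayed for differentiation at matched abundance.

- Any rescue will indicate that catalysis is dispensable in this system, subject to checking for gain of function at endogenous expression.
- Failure throughout, including a normally regulated variant, will favor a requirement and prompt acute inhibition, which may itself affect conformation.
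- Failure of a sole tested variant will be reported as ambiguous.

Because evidence from other laboratories is inconsistent, the analyst should check directly whether our variants differ.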